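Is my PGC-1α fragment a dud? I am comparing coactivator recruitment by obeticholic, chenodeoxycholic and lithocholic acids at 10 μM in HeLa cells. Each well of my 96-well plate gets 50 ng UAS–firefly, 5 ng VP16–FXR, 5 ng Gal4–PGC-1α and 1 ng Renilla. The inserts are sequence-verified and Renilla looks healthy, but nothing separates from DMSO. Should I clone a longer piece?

Add about 5 ng of RXRα expression plasmid per well, without a Gal4 or VP16 fusion, before you reclone anything. Although Gal4 takes care of binding the reporter, FXR can still need its dimer partner to recruit a coactivator. In HeLa, leaving it out can hide PGC-1α recruitment even by obeticholic acid.

That amount is only a starting guess, so bracket it and run your present mix alongside, matching DNA with empty vector. Compare each mix with its own DMSO wells, then stick with the least RXR that gives a convincing, repeatable response.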